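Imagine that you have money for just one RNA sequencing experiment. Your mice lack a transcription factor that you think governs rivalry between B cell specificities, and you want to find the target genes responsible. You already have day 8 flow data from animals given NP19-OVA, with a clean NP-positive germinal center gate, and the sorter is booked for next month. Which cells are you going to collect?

Bring the hapten density down before you sort anything. You want the transcripts behind a contest, and with nineteen NP groups on each ovalbumin, that contest is essentially over. Avidity has handed it to the NP binders. You could spend your whole budget on a condition in which the phenotype is hidden, and putting that antigen into mixed chimeras would not rescue you.

So try about three and about nine NP per OVA in normal mice. You want OVA ahead in one case and NP ahead in the other, with a healthy runner-up each time. Now immunize your mutants and controls with each preparation. On day 8, stain germinal center cells with an NP probe and an OVA tetramer, and take the usual winner over the usual loser, mouse by mouse.

Does the mutation exaggerate whichever side normally wins? Then sort both specificities from both conditions. Does it always help NP? Then suspect the repertoire or something peculiar to that antigen. And remember that the outcome may be settled before cells enter the germinal center, so your targets could act earlier.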